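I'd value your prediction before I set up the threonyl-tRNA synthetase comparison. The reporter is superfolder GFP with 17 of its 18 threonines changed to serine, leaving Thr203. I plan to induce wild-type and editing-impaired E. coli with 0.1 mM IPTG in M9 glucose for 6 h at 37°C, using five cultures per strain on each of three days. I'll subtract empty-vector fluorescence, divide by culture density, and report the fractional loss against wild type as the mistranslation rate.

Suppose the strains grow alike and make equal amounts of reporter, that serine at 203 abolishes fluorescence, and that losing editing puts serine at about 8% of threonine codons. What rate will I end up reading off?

Your reporter turns a single decoding event into a yes-or-no signal. Each GFP molecule has one threonine codon, at 203, and it fluoresces if it receives threonine and stays dark if it receives serine. The other seventeen positions are now serine codons, so ThrRS editing doesn't touch them. The dark fraction should therefore equal the error frequency per codon, with no correction for multiple sites.

With equal growth and equal reporter production, dividing by density puts the strains on the same footing, and the empty-vector subtraction removes autofluorescence. Wild-type ThrRS lets very little serine through, so I can treat that strain as essentially 100% bright. The editing-impaired strain will be about 92% as bright.

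I do wonder about errors that leave the protein fluorescent. If alanine went in at 203 and was tolerated, you would count it as correct. For that to matter, though, the mutant would need to put alanine on threonine tRNA at a rate approaching that of serine. ThrRS selects its substrate using a zinc ion that binds the side-chain hydroxyl, which serine has and alanine lacks, and disabling the editing site leaves that selection intact. E. coli AlaRS, for its part, relies on a G3:U70 pair that threonine tRNAs lack. Any alanine contribution should be tiny beside 8%, and it would not make the serine-containing molecules any less dark, so I wouldn't adjust for it.

As for precision, if cultures vary by roughly 5%, five per strain would give a standard error of about three percentage points on one day's difference, falling to about two across three days. Individual days will wander somewhat around the mean.

You should read off 1 − 0.92, or about 8%, matching the true serine misincorporation rate.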